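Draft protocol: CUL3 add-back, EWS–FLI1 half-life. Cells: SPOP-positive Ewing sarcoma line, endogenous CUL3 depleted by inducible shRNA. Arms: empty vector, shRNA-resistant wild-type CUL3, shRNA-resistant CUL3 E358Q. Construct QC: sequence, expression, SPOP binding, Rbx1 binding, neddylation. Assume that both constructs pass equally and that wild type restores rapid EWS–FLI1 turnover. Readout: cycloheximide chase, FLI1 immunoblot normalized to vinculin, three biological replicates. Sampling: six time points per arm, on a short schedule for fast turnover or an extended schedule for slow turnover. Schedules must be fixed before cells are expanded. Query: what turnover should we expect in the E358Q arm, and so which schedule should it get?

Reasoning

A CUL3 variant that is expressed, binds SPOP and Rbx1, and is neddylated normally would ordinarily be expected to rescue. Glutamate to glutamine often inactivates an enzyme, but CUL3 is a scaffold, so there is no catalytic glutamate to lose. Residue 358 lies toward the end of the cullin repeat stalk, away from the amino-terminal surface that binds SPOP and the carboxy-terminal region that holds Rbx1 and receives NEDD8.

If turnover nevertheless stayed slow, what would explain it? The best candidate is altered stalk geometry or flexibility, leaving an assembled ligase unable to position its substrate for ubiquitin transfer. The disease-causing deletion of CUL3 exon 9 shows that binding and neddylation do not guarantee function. Could the failure also come earlier, at substrate capture? None of the listed checks includes EWS–FLI1, and wild-type rescue shows only that the pathway works with a normal scaffold. Both capture and transfer remain untested for the variant.

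Deduction stops there, and the rest comes from what was reported when this substitution was tested. Although E358Q passes the assembly and neddylation checks, it weakens the binding of SPOP to EWS–FLI1 and fails to bring the protein down. Support for this is limited and qualitative, so I expect slow turnover near the empty vector arm without putting a number on the half-life.

E358Q should get the extended schedule, matched to empty vector, with one of its six points early enough to catch an unexpectedly fast decay. In spare wells from each arm, briefly block the proteasome to equalize substrate, pull down SPOP, and measure EWS–FLI1 recovered per unit of SPOP.

Slow decay with lower recovery than wild type would indicate an intact ligase that captures its substrate poorly. Slow decay with normal recovery would point toward ubiquitin transfer instead. Only decay as fast as wild type, clearly separated from empty vector, would justify calling the variant functional for this substrate in these cells.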